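When you label neuroblast lineages in the Drosophila embryonic ventral nerve cord with Flybow 1.1B, hs-mFlp5 and elav-Gal4, one early heat shock yields too few clones from six late-delaminating neuroblasts: NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Relying on it leaves you short of about a fifth of the lineages. Shocking a separate group later supplies them.

The likely explanation is that recombination happens after a neuroblast delaminates, often after its first division, rather than in the neuroectoderm. This isn't established, and the flipase may instead act in a delayed, limited window that favors dividing cells. Either way, use two cohorts.

Collect eggs for one hour per cohort. From the end of collection, age the early cohort 2.5 hours at 25°C, to stages 5–8, and the late cohort 6 hours, to stage 11. Shock each once, on sealed plates, for 28 minutes in a 37°C water bath.

Hold the early cohort at 14.5°C for 16–18 hours, then at 25°C for 5.5 hours. Hold the late cohort at 14.5°C for 20 hours, then at 25°C for 2 hours. This holding schedule is workable, though not shown to be better than others. Image live at stages 16–17.

With either shock, clones from early neuroblasts usually lack their first-born cells. Expect to miss aCC and pCC in NB1-1 and the TB neuron in NB1-2, although some early-born motorneurons occasionally appear. Late lineages can also be incomplete: NB2-4 clones lack their motorneuron. A workable way to identify incomplete clones is to compare cell body positions and remaining projections with DiI reference lineages, using the default GFP for orientation.

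The evidence comes from segments S3 to A9/A10, although gnathal and T1 clones are harder to assign, and NB5-5 may go unidentified with either shock. Whether the pattern extends to other recombinases, reporters or tissues isn't established.

To skip the late cohort or use another system, first tally target lineages per embryo in early-shocked, late-shocked and unshocked siblings. If unshocked embryos carry many clones, fix that leak first. If the early shock covers your targets, use it alone. If some come mainly from the late shock, keep both. If one stays scarce, try shocking nearer its delamination, though this remedy isn't established. The comparison shows whether you have the problem, but not why.

One early shock is enough for early-delaminating lineages when their early-born cells don't matter. For complete embryonic lineages, label single neuroectodermal cells with DiI, provided you don't need to trace them into the late larva. For a broad Flybow survey, or any of the six late lineages, include the stage 11 cohort from the start.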